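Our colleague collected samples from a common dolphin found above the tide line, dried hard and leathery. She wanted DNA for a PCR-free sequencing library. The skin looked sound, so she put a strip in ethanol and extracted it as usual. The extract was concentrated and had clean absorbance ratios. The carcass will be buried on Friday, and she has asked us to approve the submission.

She should return before Friday and collect muscle. Her readings establish quantity and purity, but concentration says almost nothing about fragment length. On a mummified dolphin, skin often yields plenty of broken DNA, probably because of sun and weather, while sheltered muscle can retain longer molecules.

She should cut deep into the back, below and behind the dorsal fin, bag the muscle, and freeze it at −20 °C without ethanol. Muscle kept in room-temperature ethanol tends to fare worse. Yields can be low and erratic, so she needs enough for several extractions, which should help make up the amount. Her skin sample can stay in ethanol as a backup.

Next, she should run both extracts by automated electrophoresis and compare integrity, quantity, and purity separately with the provider's requirements. Poor absorbance ratios below about 20 ng/µL are no reason to discard an extract. Shallow sequencing will show how much of the DNA is dolphin.

Evidence for muscle's advantage is limited and labs disagree, so her own traces should decide the submission.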